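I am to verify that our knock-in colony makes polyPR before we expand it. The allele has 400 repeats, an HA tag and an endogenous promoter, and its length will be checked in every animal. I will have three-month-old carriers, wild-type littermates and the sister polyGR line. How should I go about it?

Repeat contraction needn't worry me, given the length checks. My instinct is to stain for the tag and confirm with anti-PR, but those methods share a step, and a failure there would make them agree falsely. Milled drug powders can pass thermal, diffraction and infrared tests despite losing much of the drug, since none measures intact content. My stains would both need reachable epitope in fixed tissue, and could condemn a good colony.

Long, endogenously expressed polyPR can indeed be missed by both, however well tagged polyGR or short, overexpressed polyPR stains. So I'll collect unfixed brain. Part goes to quantitative RT-PCR, from an upstream exon junction into the tag common to both lines. The rest I'll sonicate in RIPA buffer with 2% SDS for a polyPR sandwich immunoassay, with littermates setting background and polyGR mice testing specificity.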